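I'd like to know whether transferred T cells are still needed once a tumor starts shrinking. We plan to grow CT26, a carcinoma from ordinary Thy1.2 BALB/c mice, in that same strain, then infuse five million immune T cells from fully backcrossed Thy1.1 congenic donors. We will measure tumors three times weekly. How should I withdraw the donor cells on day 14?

Graft-versus-host disease is the usual worry with transfers, but your congenic donors put that aside.

Removing cells by a marker raises another question, since selective tools can act in tissues nobody examined. A mouse gene-deletion system meant for kidney, for instance, also works in the spine, possibly causing deformities that get blamed on the kidney. Likewise, MOPC315 myeloma reportedly displays CD4, and anti-CD4 probably restrains it directly, which can hide a loss of immunity.

For a tumor to express the target, however, it needs the gene. Yours comes from a Thy1.2 mouse and has no Thy1.1 allele to switch on.

Go ahead with standard antibody depletion. Randomize mice with shrinking tumors to anti-Thy1.1 or isotype on day 14, confirm that the donor cells disappear, and compare regrowth. Relapse confined to the depleted group would show that they were still needed.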